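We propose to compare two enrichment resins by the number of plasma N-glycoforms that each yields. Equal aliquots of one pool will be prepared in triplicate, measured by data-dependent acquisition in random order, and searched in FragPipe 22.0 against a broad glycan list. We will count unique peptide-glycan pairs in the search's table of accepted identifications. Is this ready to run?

Review: Whenever the outcome is a count of distinct things, I look for a stage that admits only catalogued ones, since it would undercount the rest. Methylation analysts, for example, can lose real sites by keeping only those inside published boundaries.

FragPipe 22.0 has such a stage. Its default glyco-N-DIA workflow exports only glycans with UniMod identifiers to the spectral library, dropping nearly half of plasma identifications. That is why narrow-window data-independent discovery is better served by direct searching in Byonic than by more library runs.

The loss requires an export, though, and your counts come straight from the identification table. Glycans without identifiers are still present there, so neither resin is penalised for capturing them. Go ahead as written, apply identical search settings to all six preparations, and compare the counts.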